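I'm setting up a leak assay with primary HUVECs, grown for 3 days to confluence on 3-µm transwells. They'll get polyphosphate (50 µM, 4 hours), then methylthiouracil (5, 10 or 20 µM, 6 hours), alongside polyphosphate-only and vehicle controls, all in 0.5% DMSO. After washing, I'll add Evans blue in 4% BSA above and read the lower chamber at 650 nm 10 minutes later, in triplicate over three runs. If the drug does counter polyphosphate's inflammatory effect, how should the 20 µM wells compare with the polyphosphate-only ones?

Absorbance at 650 nm reports how much Evans blue, largely bound to albumin, crosses the monolayer in ten minutes. An intact HUVEC layer passes little, while the gaps opened by polyphosphate let more through. If methylthiouracil did nothing, its wells would match the polyphosphate-only wells, provided both have the same six-hour follow-up, since spontaneous recovery and DMSO exposure would then be shared.

Toxicity is worth considering, but its direction matters. Injured endothelial cells retract, lose their junctions and detach, exposing filter pores and increasing dye passage. Damage would therefore hide protection. To imitate protection, damaged cells would have to seal the filter better than living ones, even after washing, which is implausible. To erase a real benefit, the drug would need to injure the monolayer appreciably within six hours, and that is unlikely for this small thiouracil at 20 µM. Toxicity would become a serious suspect if the top dose leaked more than the lower doses.

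The treatments could also, in principle, alter the colour reading without changing the barrier. However, methylthiouracil absorbs in the ultraviolet, and both it and polyphosphate are washed away before the dye is added. Any remaining traces would be tiny beside roughly 600 µM albumin, so they could not meaningfully change dye binding or absorbance. Dye caught on the filter or cells should also be a small share of the supply and similar between groups.

If the drug counters polyphosphate's effect, the 20 µM wells should show lower absorbance in the lower chamber than the polyphosphate-only wells, moving toward the vehicle control. The 5 and 10 µM wells will probably lie between them, and recovery need not be complete. With polyphosphate-only wells clearly above vehicle, that decrease can be read as reduced albumin leak and, because the drug is added afterwards, as improved recovery of the barrier.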